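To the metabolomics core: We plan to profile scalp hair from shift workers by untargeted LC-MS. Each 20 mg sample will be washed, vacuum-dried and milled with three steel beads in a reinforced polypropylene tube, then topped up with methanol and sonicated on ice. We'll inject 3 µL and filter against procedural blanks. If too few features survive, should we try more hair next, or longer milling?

From the core: Before changing either, notice that one vessel serves first for grinding and then for soaking. Hard objects striking a softer wall damage it, and solvent draws material out of the damaged surface along with the sample.

Your beads will scratch the polypropylene, reinforced or not, and methanol will extract plastic contaminants from it. These raise the background and can suppress real signals, so the hair could look poorer in metabolites than it is. Filtering deletes false features but cannot bring back suppressed ones, and longer milling would probably add to the wear.

We would first move the dry powder out before any solvent goes in. Mill for about 30 seconds, tip the powder without the beads into a clean, tared tube, and record its mass. Don't scrape or rinse the old tube to recover the rest. Add 1 mL of methanol, sonicate on ice for an hour, and divide each intensity by the transferred mass. The size of the gain depends on your tubes, so compare feature counts and total signal between blanks extracted in a milled tube and blanks given a mock transfer.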